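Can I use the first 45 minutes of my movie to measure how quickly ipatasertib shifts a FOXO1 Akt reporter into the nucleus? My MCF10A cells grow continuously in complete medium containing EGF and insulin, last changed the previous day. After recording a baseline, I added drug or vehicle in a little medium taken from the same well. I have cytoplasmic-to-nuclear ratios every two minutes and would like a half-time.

Yes, use those frames. Early readings mislead when starved cells are suddenly given growth factors, which can cause about an hour of export that Akt inhibitors do not fully block. Your cells stayed in their existing complete medium, so there is no such stimulus to wait out.

Subtract each cell's baseline, check that vehicle traces stay flat, and find when the ratio has fallen halfway to its final plateau. Record longer if it has not leveled off. Report this as the reporter's half-time, since it includes dephosphorylation and nuclear import.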